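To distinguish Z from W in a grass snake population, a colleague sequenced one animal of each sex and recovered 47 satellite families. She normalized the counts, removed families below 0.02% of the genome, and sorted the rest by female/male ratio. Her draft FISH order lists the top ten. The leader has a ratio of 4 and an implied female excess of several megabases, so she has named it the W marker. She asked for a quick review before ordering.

The order needs revising, chiefly because every probe depends on the ratio. Plentiful autosomal copies can hold a family near 1 despite a conspicuous W block, and equal amounts on different arms of Z and W produce no bias. The leader's name is also premature, since two snakes can differ by megabases at an autosomal cluster.

She should free at least five places for families picked regardless of ratio. Those known from other snakes' sex chromosomes come first, then any sharing a supercluster with ribosomal DNA, then clear tandem repeats of both the highest and middling abundance (roughly 0.1–0.25%).

The other places can go to ratios of at least 2 or under 0.75, or families lacking male reads, starting with the most abundant in each direction. She should restore discarded rare families with strong female bias. They can be W-exclusive, although evidence for this is limited.

Before naming any marker, she should score arm, position, site count and intensity in several snakes per sex, including the sequenced pair, using two-color FISH to orient shared sites.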